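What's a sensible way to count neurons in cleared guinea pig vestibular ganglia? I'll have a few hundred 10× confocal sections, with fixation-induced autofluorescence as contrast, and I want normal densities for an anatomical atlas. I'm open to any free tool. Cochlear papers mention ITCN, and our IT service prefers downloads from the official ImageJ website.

You'll be asking software to find bright spots in tissue that glows throughout. Unless it has a floor for detection, minor ripples in brightness may be tallied too.

Your download source matters for that reason. The ImageJ site's ITCN reportedly lacks a threshold option and uses 0.0. In the spiral ganglion it gives roughly 1.6 times the hand count, probably from such ripples. I suspect that it would inflate your atlas values as well.

Ask IT for the other version, from UC Santa Barbara. Begin at threshold 0.1, with width and minimum distance fitted to your neurons. Before running the batch, count a spread of identical areas blind by hand, and divide your total by the program's. A ratio near one would support the setting; otherwise, use the ratio as your correction. Cochlear counts made at 0.0 can be roughly rescued by multiplying the overall mean by 0.63, but for vestibular ganglia use the factor you measure.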